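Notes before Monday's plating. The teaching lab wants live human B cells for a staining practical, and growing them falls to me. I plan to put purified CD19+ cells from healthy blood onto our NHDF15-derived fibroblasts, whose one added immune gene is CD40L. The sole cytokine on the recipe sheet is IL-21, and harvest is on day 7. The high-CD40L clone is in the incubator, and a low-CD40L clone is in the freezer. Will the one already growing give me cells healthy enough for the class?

Human blood B cells grown on CD40L fibroblasts with IL-21 lose viability and yield when IL-4 is present. That is when the choice of clone affects first-week survival, with the low-CD40L clone doing better than the high one. The IL-4 does its damage whether it is pipetted in or secreted by the feeders.

Neither source exists in my wells. The recipe calls for IL-21 alone, and these fibroblasts have no IL-4 transgene. Without IL-4, viability is similar on the two clones, so thawing the second would buy me no healthier cells. The class has no need of IgE either, so nothing is missing from the recipe.

That leaves the ordinary routine. On Monday I'll seed about 4,000 feeders per well of a 96-well plate in complete RPMI. Tuesday is day 0, when each well gets 1,000 B cells and 10 ng/mL IL-21. I'll change half the medium on days 3 and 5, with fresh IL-21, and count on day 7. I'm using the high-CD40L flask in the incubator.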